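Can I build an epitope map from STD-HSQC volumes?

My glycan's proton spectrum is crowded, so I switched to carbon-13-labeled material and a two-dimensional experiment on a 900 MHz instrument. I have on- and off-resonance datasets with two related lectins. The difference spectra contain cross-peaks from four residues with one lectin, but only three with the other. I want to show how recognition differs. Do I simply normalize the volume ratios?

Only after comparing each off-resonance HSQC with a matched HSQC of the free glycan. Binding can broaden a contacting residue's cross-peaks into the noise, even with abundant ligand, and normalization would wrongly exclude it.

Check every peak's width and height. If a lectin causes severe selective broadening, skip its percentages. Mark the affected positions as probably involved but unmeasurable, and read them together with the surviving STD peaks. Otherwise, normalize as planned. Your fourth residue counts as "no contact detected" only if it stays sharp. Added competitor should restore peaks lost through binding.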